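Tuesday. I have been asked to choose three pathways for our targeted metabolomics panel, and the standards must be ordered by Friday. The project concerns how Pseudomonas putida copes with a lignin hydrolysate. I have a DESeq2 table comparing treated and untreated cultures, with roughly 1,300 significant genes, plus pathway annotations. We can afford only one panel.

Ordinarily I would run enrichment on log2 fold change (LFC) and take the top three, but that favors genes that swing under almost any condition. I could spend the budget on generic stress while missing a normally steady biosynthetic route that has doubled.

So I need each gene's usual range, its transcriptional plasticity (TP). Our replicates cannot supply that. I will gather several hundred varied public P. putida samples, then filter and normalize them. Using log2(RPKM + 1), I will fit standard deviation against mean by LOESS (span 0.7, degree 1). Residual plus average fitted value gives TP.

Next I will regress log10|LFC| on log10(TP), span 0.5, once for significantly induced genes and once for repressed ones. With residual e and the direction's mean fit m, my enrichment ranking becomes sign(LFC) × (10^e + 10^m).

Before ordering, I should see a positive correlation between TP and magnitude fall to about zero. I will also show the Wald ranking, since this one is not proven better. The metabolites will be my independent check.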